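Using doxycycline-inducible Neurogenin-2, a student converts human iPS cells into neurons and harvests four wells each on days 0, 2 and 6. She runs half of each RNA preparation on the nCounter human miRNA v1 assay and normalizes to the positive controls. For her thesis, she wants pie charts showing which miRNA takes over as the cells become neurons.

Charts drawn straight from these counts could crown the wrong miRNA and exaggerate every visible slice.

Question 1: Why might that happen?

Answer: The v1 assay can miss miR-124 even when it predominates. Evidence is sparse, so she should check.

Question 2: What should she measure?

Answer: She should run qPCR on her remaining RNA for miR-124 and at least two anchors, miRNAs that both platforms quantify well.

Question 3: How does she repair a miss?

Answer: For each well, she averages anchor counts × 2^(anchor Cq − miR-124 Cq) across anchors, inserts this estimate labeled as qPCR-derived, and recalculates every slice.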